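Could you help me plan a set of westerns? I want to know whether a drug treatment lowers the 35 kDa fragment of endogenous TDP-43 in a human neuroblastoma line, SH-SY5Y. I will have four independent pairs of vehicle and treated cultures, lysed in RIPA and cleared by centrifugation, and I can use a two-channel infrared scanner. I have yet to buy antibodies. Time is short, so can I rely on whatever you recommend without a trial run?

Start with Abcam ab57105, but compare it with Proteintech 10782-2-AP on your own lysates before committing the experiment.

You can rely on either for full-length protein, and on the quantification rules below, without a pilot. Fragment detection does need one. In lysates like yours, ab57105 shows a faint 35 kDa band that 10782-2-AP does not reliably detect, but the evidence is limited and qualitative, and results differ between labs. A strong full-length signal is no reassurance, because the fragment can fall substantially while full-length protein shows no clear change.

1. Prepare a TDP-43 knockdown lysate alongside a vehicle and a treated lysate.
2. Load all three in duplicate sets on a 4–12% gel, and wet-transfer to PVDF.
3. Incubate one set with ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. Probe the other with 10782-2-AP and an anti-rabbit secondary.
4. View both overexposed, as you will probably need this to see the fragment at all.
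5. Look for a 35 kDa band that falls with knockdown. It must be strong enough in the vehicle lane to stay measurable after the decrease you care about. The fall supports its identity but is not proof, since knockdown also inhibits GSK3 in these cells, and a cross-reacting band has not been ruled out.
6. Measure each band from raw data in which it is unsaturated. Subtract local background, and check that the bright 43 kDa signal does not reach into the fragment's region.
7. Calculate full-length protein divided by loading control, fragment divided by loading control, and fragment divided by full-length protein.

If just one antibody passes step 5, run your four pairs with it. If both pass, take either. If neither passes, report that the fragment was undetected, without claiming that it is absent or that the drug has no effect on it.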